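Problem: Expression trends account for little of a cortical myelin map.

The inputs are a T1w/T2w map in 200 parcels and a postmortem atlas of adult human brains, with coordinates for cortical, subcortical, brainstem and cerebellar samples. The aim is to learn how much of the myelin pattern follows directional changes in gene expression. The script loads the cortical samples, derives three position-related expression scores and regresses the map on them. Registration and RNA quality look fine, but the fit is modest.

Filtering to cortex at the start is customary, but it removes contrasts that can reveal the gradients. Cortical samples are relatively alike, while differences between structures help define directions that continue through cortex.

To address this, move the filter after the fit.

1. Reload all structures and correct donor effects across them together. Normalizing each structure separately would erase the useful differences.
2. Fit partial least squares between centered expression and standardized (|x|, y, z), which pools the hemispheres. It seeks covariance with position, so distinctive tissue can inform it. The same benefit is not established for PCA.
3. Cross-validate the component count, expecting about three, and refit on everything.
4. Extract the cortical scores, interpolate them by distance weighting and average them in the 200 parcels.
5. Fit T1w/T2w = b₀ + b₁T₁ + b₂T₂ + b₃T₃ + error, where each T is a component score.

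Confirm the repair by bootstrapping the R² difference from your original model, since the evidence for a gain rests on one atlas. Also run spin tests and a coordinates-only baseline.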